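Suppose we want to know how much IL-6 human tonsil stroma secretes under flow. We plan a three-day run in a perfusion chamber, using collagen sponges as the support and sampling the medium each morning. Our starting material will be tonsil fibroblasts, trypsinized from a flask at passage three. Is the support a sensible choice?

The word "tonsil" should make you pause. Intact pieces of tonsil, perfused between sponges, shed immune cells and lose viability, which is why we embed them in 0.5% agarose. But look at what goes into this chamber. These are dissociated, adherent fibroblasts, so there is no lymphocyte-packed tissue to deplete. They need open pores to enter and surfaces to attach to. Collagen sponges offer both, whereas plain agarose offers neither. So seed the sponges as usual, give the cells time to attach, and start the pump.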